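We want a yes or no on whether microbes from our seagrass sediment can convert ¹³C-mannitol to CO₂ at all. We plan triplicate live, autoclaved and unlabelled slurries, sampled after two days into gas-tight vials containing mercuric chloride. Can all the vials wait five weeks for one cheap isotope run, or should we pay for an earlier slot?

Best answer: Most people would worry about natural ¹³C from shell carbonate, but your unlabelled slurries supply that background.

More interesting is that organisms will spend weeks beside unspent substrate. A reaction that is incompletely stopped carries on, leaving more product than existed at sampling. Even heavy doses of mercuric chloride can fail in sediment slurries, so someone measuring rates would freeze paired aliquots and reject vials with more labelled carbon than substrate loss could explain.

But that misleads only when it matters when the CO₂ was made, and you are asking whether these microbes can make it at all. A cell that respires mannitol in the vial came from your sediment and demonstrates the same ability. Purely chemical conversion would show in the autoclaved set.

Book the cheap run, compare the live vials with both controls, and report your yes or no.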